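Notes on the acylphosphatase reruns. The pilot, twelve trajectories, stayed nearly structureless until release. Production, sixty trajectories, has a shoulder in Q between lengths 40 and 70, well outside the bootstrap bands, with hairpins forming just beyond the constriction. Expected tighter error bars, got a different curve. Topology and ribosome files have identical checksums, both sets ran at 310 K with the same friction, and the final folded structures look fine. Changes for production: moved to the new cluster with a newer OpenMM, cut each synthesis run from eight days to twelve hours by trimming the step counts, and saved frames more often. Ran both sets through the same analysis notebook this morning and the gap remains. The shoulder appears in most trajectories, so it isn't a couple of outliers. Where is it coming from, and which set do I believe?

The shoulder most likely comes from faster synthesis. Trimming the step counts gave each length less time to relax, up to sixteenfold less depending on how much the new hardware contributed. If residues arrive faster than the chain moves down the tunnel, it piles up and can form hairpins just past the constriction. Simple folding lag would lower Q, so extra structure suggests crowding. Provisionally believe the pilot, since more trajectories cannot remove a protocol bias.

1. Compare steps per residue and timestep in both sets, then plot the N-terminus's axial position against length. A lag in production around lengths 40 to 70 supports crowding.
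2. Stop elongation in several production snapshots near length 55 and hold them for at least the pilot's dwell time, preferably several times longer. If the chain extends and Q falls, the shoulder is a rate artifact.
3. Run about five trajectories with the pilot's step counts on the new cluster. If the shoulder survives, compare energies term by term for one frame under both OpenMM versions.
4. Subsample production to the pilot's frame spacing, and try excluding frames just after each addition, which can capture insertion transients.

For the rerun, use the shortest dwell at which doubling no longer changes the curve. Normal final structures don't validate the fast runs, because folding after release can erase their history.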